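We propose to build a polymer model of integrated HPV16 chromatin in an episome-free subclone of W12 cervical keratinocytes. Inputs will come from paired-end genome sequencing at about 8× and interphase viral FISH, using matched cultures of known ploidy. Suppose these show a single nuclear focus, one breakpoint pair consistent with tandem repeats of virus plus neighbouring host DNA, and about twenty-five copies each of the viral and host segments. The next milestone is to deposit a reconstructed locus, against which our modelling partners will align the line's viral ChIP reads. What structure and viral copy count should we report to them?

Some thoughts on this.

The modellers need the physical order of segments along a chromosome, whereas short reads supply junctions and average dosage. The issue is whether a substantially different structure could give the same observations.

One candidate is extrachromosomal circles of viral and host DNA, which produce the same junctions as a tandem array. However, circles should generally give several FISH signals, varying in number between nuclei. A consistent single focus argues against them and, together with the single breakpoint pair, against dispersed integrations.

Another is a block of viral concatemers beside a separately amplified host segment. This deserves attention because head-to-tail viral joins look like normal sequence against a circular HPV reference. The amplified junctions support alternation, but could a virus-only block exist as well? It would have just two host junctions, each covered by a few reads at 8× and easily left uncalled. FISH could merge it with the mapped array or miss it, and its copies could fit within the error of two depth estimates. Putting all twenty-five at the mapped site therefore risks overstating both its length and its ChIP signal.

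The copies should be partitioned before deposition, using the matched cultures. Digest DNA with an enzyme that cuts HPV16 once and probe a Southern blot for virus. Head-to-tail full genomes give a 7.9 kb band, whereas alternating repeats give junction bands predictable from the breakpoints. The junction bands' share of the signal, multiplied by twenty-five, estimates the alternating copies.

Then perform fiber-FISH on combed DNA with viral and flanking probes in different colours. Classify about a hundred virus-positive fibers, including those with no flanking signal. Because fibers break, size the alternating array from the highest repeat counts, and do not equate fiber proportions with copy proportions.

For now, report about twenty-five viral copies per cell in total, with an alternating array supported and additional virus-only arrays not excluded. Deposit the locus with its own measured count, and have the partners treat viral ChIP enrichment as an average over all arrays.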